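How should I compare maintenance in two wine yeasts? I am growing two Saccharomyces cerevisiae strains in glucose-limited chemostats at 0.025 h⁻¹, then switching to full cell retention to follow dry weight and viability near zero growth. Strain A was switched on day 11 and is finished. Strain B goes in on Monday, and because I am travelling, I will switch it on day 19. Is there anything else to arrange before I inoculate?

Inoculate B eight days later, so that it also switches on day 11. Volume changes equal dilution rate times elapsed hours, so your plan gives A 6.6 and B 11.4. Both pass the usual five, but that rule describes medium washout. It does not show that the cells will adapt equally to scarcer glucose, even when too few generations have passed for mutants to take over.

In recombinant Komagataella phaffii at this rate, about an extra week can nearly double retentostat maintenance and lower viability and biomass yield. The evidence is narrow and the mechanism unknown. For your yeast, limit and match the duration as a precaution, without assuming the same effect size.

Then fit each run's biomass accumulation using qS = μ/YXS + mS, where qS is glucose uptake per viable biomass, μ is growth rate, YXS is maximum biomass yield and mS is maintenance. Subtract any glucose spent on product, and track viability because the filter retains dead cells too.

If the durations end up different, report the runs separately. Replicates of one strain at both durations would show whether the delay matters.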